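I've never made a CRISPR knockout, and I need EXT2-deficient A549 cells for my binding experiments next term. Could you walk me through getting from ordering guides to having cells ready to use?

I'd electroporate Cas9 protein with synthetic guides, then sort for heparan sulfate loss. Allow about six weeks.

1. Order Cas9, a non-targeting guide, genotyping primers and three sgRNAs against an early shared coding exon, chosen with CRISPick.
2. Complex 20 pmol Cas9 with 60 pmol of each guide separately for 15 minutes. Electroporate 200,000 cells using the manufacturer's A549 settings, or use CRISPRMAX lipofection.
3. After three days, amplify and Sanger sequence the targets, estimating editing with ICE.
4. Around day ten, detach with EDTA, stain with 10E4 antibody and sort negatives, gating on heparinase-treated cells.
5. Expand pools from two guides, restain, test for mycoplasma and freeze early.

Pools avoid clonal quirks, but repeat the 10E4 stain alongside binding experiments, since leftover positive cells could expand and mask heparan sulfate dependence. Re-sort or subclone if they appear. Without a sorter, allow another month for limiting dilution and validate three clones. Re-expressing EXT2 should rescue binding.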